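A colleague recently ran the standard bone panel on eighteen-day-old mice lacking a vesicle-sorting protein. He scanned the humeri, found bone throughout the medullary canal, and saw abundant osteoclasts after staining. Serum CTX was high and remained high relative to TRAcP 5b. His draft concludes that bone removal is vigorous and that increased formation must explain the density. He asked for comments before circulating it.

A canal still full of bone despite abundant osteoclasts suggests that those cells cannot clear it. High CTX does not answer this objection, because levels two to three times normal can accompany severe failure. His ratio is also unproven: faulty sorting may reduce TRAP secretion, shrinking the denominator.

He should test resorption itself, here and in any similar line. With the canal filled, he needs spleens from about six mutants and six littermates, collected promptly because severe mutants may die around weaning. He should differentiate the cells with 25 ng/ml M-CSF and 50 ng/ml RANKL, for seven days on mineral and longer on bone slices, where medium CTX captures collagen breakdown. Each animal's resorption should then be divided by its osteoclast count from parallel wells.

If osteoclasts develop and the mutant/wild-type confidence interval falls beneath a margin set beforehand from control variability, the conclusion becomes defective resorption. An overlapping interval calls for more mice. Even if the cells perform normally on bone, his formation claim needs its own evidence, such as calcein labeling.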